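Cells don't wait for the experiment to begin before they start responding to us. Bring a recording pipette up to a cultured neuron, and the mechanical disturbance sends calcium through some of its neighbours. For several minutes they fire more readily, so an early recording overestimates their normal activity.

Or trim a chick retina into a square. The corners tend to set off a spreading electrical disturbance, probably from minor damage, which can shut down responses to light. One error is upward and one downward, but preparation creates both.

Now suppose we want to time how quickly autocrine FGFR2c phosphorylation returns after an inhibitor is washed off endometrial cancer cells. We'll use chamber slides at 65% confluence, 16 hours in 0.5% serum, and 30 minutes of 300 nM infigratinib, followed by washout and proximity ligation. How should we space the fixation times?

Our pipette, or our corner, is that night without enough serum. It can run down the cells' FGF2, although added FGF2 still works. With little ligand to restart the receptor, we might mistake a flat curve for lasting inhibition. The neurons recover if you wait, but later time points here just prolong the starvation.

Other laboratories do see FGF loops withstand serum removal, so run a pilot before setting the timetable. Keep your main wells in fresh 10% serum and parallel wells in 0.5% for 16 hours. Measure endogenous FGF2 and inhibitor-sensitive puncta in each. If starvation lowers both, choose your intervals from a washout in full serum.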